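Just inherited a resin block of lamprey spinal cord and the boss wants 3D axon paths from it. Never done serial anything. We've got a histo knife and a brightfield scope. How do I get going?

Start with a trial of about 50 sections and take it all the way to traced axons. Lamprey axons are unmyelinated, so brightfield will show the giant and medium ones, while the finest need electron microscopy. Ask your boss which matter, and over what length.

1. Practice on a spare block. You'll need an ultramicrotome, and I'm assuming epoxy resin.
2. Trim a small trapezoid for transverse sections, with parallel top and bottom edges. A little diluted contact cement on the leading side helps ribbons hold.
3. Cut at 1 µm and about 1 mm/s, using the knife's stated clearance angle.
4. Float short ribbons onto water drops on coated slides. Keep them in order, log every loss, and dry thoroughly at 60 °C.
5. Stain with 1% toluidine blue in 1% borax for roughly 30 seconds on the hotplate, then rinse, dry and coverslip.
6. Photograph at 20x or 40x with fixed lighting, naming files 0001, 0002 and so on.
7. Align and trace in Fiji's TrakEM2, entering pixel size and section spacing.

For giant Müller and Mauthner axons alone, an image every 5 to 10 µm is a reasonable start, while smaller or turning axons need every section. Drop images from your trial to see what spacing you can afford, but keep all the sections.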